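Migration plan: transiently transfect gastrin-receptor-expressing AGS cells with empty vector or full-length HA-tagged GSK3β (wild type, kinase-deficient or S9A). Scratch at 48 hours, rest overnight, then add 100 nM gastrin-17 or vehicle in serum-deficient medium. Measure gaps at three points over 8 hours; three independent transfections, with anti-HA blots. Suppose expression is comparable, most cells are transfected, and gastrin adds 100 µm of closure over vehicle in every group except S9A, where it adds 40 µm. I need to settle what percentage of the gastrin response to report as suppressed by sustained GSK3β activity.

I first wonder whether the HA tag or overexpression could leave these kinases inactive, since an anti-HA blot shows only that protein is present. GSK3β generally tolerates a small tag, however, and S9A removes an inhibitory site while leaving the catalytic domain intact. If all three proteins were inactive, I would expect S9A to behave like the equally expressed kinase-deficient form, yet only S9A blunts the response. Wild type matching empty vector also makes sense, because gastrin can switch it off through Ser9.

Could the handling produce that difference? Transfection reagent can stress cells, and serum withdrawal tends to activate GSK3β and slow movement, but every group shares these treatments and has its own vehicle control. S9A would need to cause substantial selective cell loss to mimic this result, which should be visible in the wound images. Eight hours in low serum also leaves little room for proliferation to explain a 60 µm difference.

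I would report that S9A suppressed about 60% of gastrin-induced closure, calculated as (100 − 40)/100 from the vehicle-subtracted values. That is the effect of sustained GSK3β activity in the transfected population over 8 hours, with 40% of the response remaining.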